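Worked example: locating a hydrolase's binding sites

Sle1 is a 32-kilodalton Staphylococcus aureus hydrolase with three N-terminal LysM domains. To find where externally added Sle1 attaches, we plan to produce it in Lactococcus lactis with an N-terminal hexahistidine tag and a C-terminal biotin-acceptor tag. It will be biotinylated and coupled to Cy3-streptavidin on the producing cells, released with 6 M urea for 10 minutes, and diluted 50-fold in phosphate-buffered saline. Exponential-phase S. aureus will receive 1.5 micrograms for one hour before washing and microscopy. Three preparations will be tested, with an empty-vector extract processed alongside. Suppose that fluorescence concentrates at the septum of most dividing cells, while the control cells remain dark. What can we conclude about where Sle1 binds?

The empty-vector extract has been through the same labelling and release steps, so the dark control cells show that the signal depends on Sle1. Free streptavidin, other L. lactis material and autofluorescence do not account for it.

The probe has been tagged, coupled to a protein larger than itself and exposed to urea, so we should ask whether it still binds as native Sle1 would. To mislead us, these treatments would have to create a preference for the septum. The biotin and streptavidin are at the C terminus, at the opposite end of the sequence from the LysM domains that bind the wall. The hexahistidine tag is nearer those domains, but it is small and has no particular affinity for septa. LysM domains are compact and generally refold readily, and dilution leaves only 0.12 M urea, far too little to keep them unfolded. Damaged protein would be expected to give weak staining or scattered clumps, and the bulk of streptavidin would, if anything, make the septum harder to reach. None of these effects is a plausible source of a consistent signal at the division site in most dividing cells.

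We can conclude that externally added Sle1 binds preferentially at the septal region, or cross wall, of dividing S. aureus. This is where a hydrolase that separates daughter cells needs to act.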